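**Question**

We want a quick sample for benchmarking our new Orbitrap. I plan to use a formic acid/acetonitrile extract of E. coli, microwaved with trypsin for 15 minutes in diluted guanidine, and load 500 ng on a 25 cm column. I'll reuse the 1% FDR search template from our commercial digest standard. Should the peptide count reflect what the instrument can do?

**Best answer**

You're borrowing acceptance criteria from a different kind of sample. Criteria tailored to familiar positives reject genuine ones that look different, and the loss passes for absence. In fly genetics, a normal-sized PCR band can get a true mutant discarded, possibly because its defect is tiny and lies elsewhere in the gene.

Your template probably permits two missed cleavages, which suits a thorough digest. Yours may consist mostly of longer, partly cleaved peptides. Their spectra could be excellent and still go unmatched, making the instrument look poor.

With this preparation, expect about 2.4 times as many peptides when you permit five. The template's results can't expose the gap, so look at neutral masses for everything fragmented. A large share above 3,000 Da points to incomplete digestion. Raise the mass ceiling to about 6,000 Da, widen length and charge accordingly, and step the limit from two to five or beyond at unchanged FDR. Benchmark with the lowest setting near the plateau.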